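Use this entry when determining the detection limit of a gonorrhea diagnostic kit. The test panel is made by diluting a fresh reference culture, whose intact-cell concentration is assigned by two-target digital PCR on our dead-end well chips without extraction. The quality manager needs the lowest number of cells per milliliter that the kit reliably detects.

Samples are normally premixed with PCR reagents, but these can rupture gonococci even during a hurried setup. An undercounted stock makes the kit look more sensitive than it is.

1. Dilute in fresh Graver-Wade medium, which keeps cells whole and permits PCR.
2. Partly fill the wells with this suspension alone, so that cells are isolated while intact.
3. Add concentrated PCR mix to reach 1x. Rupture now leaves both targets in one well, preserving the count.
4. Apply oil immediately to keep released DNA in place, then cycle.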